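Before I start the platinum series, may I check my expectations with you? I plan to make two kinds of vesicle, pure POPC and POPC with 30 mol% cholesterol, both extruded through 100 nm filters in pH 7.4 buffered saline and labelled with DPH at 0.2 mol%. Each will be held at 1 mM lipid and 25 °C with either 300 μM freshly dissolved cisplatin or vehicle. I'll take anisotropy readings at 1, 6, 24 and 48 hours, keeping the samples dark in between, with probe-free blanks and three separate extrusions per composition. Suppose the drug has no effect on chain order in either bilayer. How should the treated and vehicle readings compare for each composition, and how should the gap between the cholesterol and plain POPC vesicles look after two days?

Treated and vehicle readings should match within scatter for both compositions at every time point, and the cholesterol gap should be essentially unchanged after two days. As rough figures, expect an anisotropy of 0.10 to 0.13 for POPC and 0.20 to 0.25 with cholesterol.

DPH reports how tightly the chains restrict its wobbling. POPC is fluid at 25 °C, cholesterol orders it, and that cholesterol stays in the bilayer over 48 hours.

Could the platinum clump or fuse the vesicles, adding scatter that depolarises the signal? It would have to bridge them or neutralise a charge that keeps them apart. But POPC is zwitterionic, with little net charge to neutralise, and the chloride in your saline keeps most of the cisplatin in its neutral dichloro form. That leaves only a small amount of cationic complex, with no anionic lipid to attract it, so I wouldn't expect aggregation to shift your readings. Any slight drift from ageing should be shared by treated and vehicle samples. Go ahead as planned.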